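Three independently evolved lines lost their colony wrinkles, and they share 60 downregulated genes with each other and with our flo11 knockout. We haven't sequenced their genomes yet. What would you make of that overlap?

My best bet is that all three lines have lost FLO11 expression or function, and that many of the 60 genes respond to that loss. Smoothness itself can change expression very little, whereas deleting FLO11 can repress many genes, including its own regulators TEC1 and MGA1, possibly through feedback. Different mutations could therefore give the same signature, and the overlap alone doesn't show a shared genetic cause.

Look first at FLO11 in your existing reads. If it's down, suspect its promoter, epigenetic silencing, or regulators such as FLO8, MSS11, TEC1 and the cAMP/PKA pathway. If it's normal, suspect a coding or repeat length change, or another route to smoothness. Plot expression by chromosome too, since aneuploidy can flatten colonies.

Check whether all four comparisons used the same parent samples, because an unusually high baseline there creates shared hits. Testing a few genes by qPCR in fresh colonies would settle that. Include a knockout of the cell wall gene CIS3, provided it is smooth and keeps FLO11 expression in your background. Genes that drop there too are candidate effects of smoothness.

Then sequence the three lines and their ancestor at 30 to 50 times coverage, sizing the FLO11 repeats by PCR because short reads handle them poorly. Confirm candidates by backcrossing or restoring the ancestral allele. Meanwhile, compare each line directly with the flo11 knockout, since differences between equally smooth strains are better clues to the mutations.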